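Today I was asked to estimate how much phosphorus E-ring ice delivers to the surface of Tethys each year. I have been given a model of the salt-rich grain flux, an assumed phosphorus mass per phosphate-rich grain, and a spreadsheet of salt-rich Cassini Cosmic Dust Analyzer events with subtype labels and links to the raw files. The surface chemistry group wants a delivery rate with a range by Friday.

My rate is flux times phosphate share times phosphorus per grain, so any error in the share carries straight through. Can I just count spreadsheet rows? Probably not. Events triggered by Na⁺ arrival have no sodium line. Chlorides and carbonates would still make the sheet on their clusters, but phosphates apparently would not. With only around a third of salty events triggered on impact, I could understate delivery almost threefold.

So I need the trigger flags first. If all k phosphate rows are impact-triggered, I'll evaluate f^k, where f is that mode's share of the sheet. A tiny value means I should use just the N impact-triggered rows, take k/N, and propagate its exact binomial limits into the rate. The all-rows version will be my low scenario, and I'll ask whether the group's conclusions withstand it.

I should warn them that the explanation rests on few grains, and that I'll overestimate if phosphates preferentially trigger on impact. Before Friday, I'll mask complete spectra through Na⁺ and see which subtypes still count as salt-rich.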